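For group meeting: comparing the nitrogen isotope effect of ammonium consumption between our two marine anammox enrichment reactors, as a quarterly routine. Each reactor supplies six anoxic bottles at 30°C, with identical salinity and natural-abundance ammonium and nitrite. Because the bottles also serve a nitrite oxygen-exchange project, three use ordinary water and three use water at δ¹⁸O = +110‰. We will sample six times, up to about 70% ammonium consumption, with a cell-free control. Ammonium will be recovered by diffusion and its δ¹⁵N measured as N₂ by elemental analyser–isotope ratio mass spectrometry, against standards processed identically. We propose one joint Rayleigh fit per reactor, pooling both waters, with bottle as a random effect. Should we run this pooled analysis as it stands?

Pooling depends on whether the labelled water could change either the true nitrogen isotope effect or your measurement of it.

On the biological side, +110‰ sounds large, but it only raises ¹⁸O from about 0.200% to 0.222% of the water's oxygen. That is far too little to alter enzyme kinetics or ammonium speciation appreciably, and your temperature and salinity are matched. The label will exchange into nitrite, but that does not change the nitrogen in ammonium.

The measurement would be vulnerable if you analysed an oxygen-bearing gas such as N₂O, where the oxygen isotopes overlap the nitrogen signal. You are instead trapping ammonia, which contains no oxygen, and measuring N₂ at masses 28 and 29. Diffusion leaves nitrite and nitrate behind. Even if traces of labelled water reached the analyser, their oxygen would be overwhelmed by the combustion oxygen, so I see no credible route to a difference between waters. Fractionation during diffusion is addressed by your identically processed standards and would be common to both groups.

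As for the model, the bottles are closed, 70% consumption gives a good range for a Rayleigh slope, and the cell-free control checks for abiotic loss. Nitrite's more complicated isotope exchange does not enter the ammonium balance. Any ammonium regenerated from biomass would affect both waters alike and form part of the apparent effect of consumption in that reactor, so it is no obstacle to pooling. Repeated samples from a bottle are correlated, which your random effect addresses, provided it covers the slope, since that is the isotope effect. The resulting comparison describes these two reactors in this quarter.

Yes, run the pooled analysis as it stands, with one joint fit per reactor across both waters.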